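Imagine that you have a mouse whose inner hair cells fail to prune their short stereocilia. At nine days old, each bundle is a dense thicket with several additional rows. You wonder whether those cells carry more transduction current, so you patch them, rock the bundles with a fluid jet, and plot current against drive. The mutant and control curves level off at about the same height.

Would you call the maxima equal? Be careful, because a thicket can move poorly, leaving channels unopened. Turn up the jet and you may split it, losing current. Either way you underestimate the mutant.

So leave the oscillation at a safe size and lean the bundle toward its tallest row. Give a burst, a steady excitatory step, then the same burst again. You might begin with five cycles at 50 hertz and a 100 millisecond step at one quarter of peak drive. Settle the timing in pilot cells, use it for both genotypes, and edge the step upward until the second response stops growing, always keeping the rows together.

Now divide the second burst's mean peak-to-peak current by the first's. If that ratio exceeds one, and omitting the step removes the gain, the oscillation alone was missing current. Report both currents and the ratio, and compare the largest reproducible responses from undamaged cells.

The evidence here is narrow, so measure the gain yourself. Extra current fits with working extra rows, but it cannot locate the channels or prove you opened them all.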